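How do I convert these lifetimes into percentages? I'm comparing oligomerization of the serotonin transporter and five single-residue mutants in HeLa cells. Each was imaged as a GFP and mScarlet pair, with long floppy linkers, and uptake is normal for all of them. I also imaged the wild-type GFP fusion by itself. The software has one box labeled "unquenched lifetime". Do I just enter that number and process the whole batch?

Best answer: That box needs a separate value for each variant. Changing one faraway residue can leave uptake normal while GFP's starting lifetime moves as much as FRET would move it. With your single number, an upward shift hides transfer and a downward shift exaggerates it. There is too little evidence to predict which mutants do this.

Repeat the imaging with all six GFP fusions expressed alone, alongside their pairs, on the same day and settings. Then process each separately: percent FRET = 100 × (1 − paired lifetime/its own GFP-only lifetime), both amplitude-weighted.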